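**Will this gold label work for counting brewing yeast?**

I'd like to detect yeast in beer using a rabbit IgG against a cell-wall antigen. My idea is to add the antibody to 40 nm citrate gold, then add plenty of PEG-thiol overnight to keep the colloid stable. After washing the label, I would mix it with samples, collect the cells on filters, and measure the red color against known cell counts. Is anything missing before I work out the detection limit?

**Best answer:** Make sure the finished label recognizes yeast, or pale filters could look like poor sensitivity when the gold simply lacks antibody. On 25 nm citrate gold, unmodified cetuximab can be undetectable after excess PEG-thiol and washing, while a sulfur-terminated PEG linker preserves about half of what goes in. Results aren't the same in every lab, so test your own IgG and particle size.

Divide a batch after adsorption. Give one portion your PEG-thiol and the other thiol-free Tween-20, wash both, and try them on membrane spots of the cell-wall antigen. Include gold made without antibody.

For the linker route, incubate the IgG with 5 kDa OPSS-PEG-SVA at a 2.5:1 linker-to-protein ratio, overnight at 4 °C in HEPES-buffered saline, pH 8.6. Give it two hours with bare gold at 4 °C, then backfill and wash. The input of 10 IgGs per particle is for 25 nm gold, so titrate yours while watching for aggregation.

If both portions stain well, keep your recipe. If the PEG-thiol portion fails, alone or along with the other, switch to the linker before building your calibration curve.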